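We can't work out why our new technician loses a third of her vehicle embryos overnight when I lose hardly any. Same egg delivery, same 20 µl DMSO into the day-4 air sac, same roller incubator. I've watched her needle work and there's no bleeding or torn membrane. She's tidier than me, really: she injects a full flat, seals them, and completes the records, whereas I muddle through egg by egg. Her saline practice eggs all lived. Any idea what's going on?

My best bet is the wait before her eggs reach the rollers. Even a few minutes blunt end up may cost embryos, probably because the embryo floats just beneath the air sac, with DMSO pooled on the membrane above it. Yours are presumably laid down almost immediately, whereas hers sit through the whole flat and the paperwork. Saline should be harmless there, and its success argues against chilling or needle damage.

Have her inject, seal and lay each egg on its side within seconds, before touching the next, leaving the records until afterwards. Keep the eggs horizontal from then on. The size of the effect is uncertain, so let her dose 20 eggs each way from one DMSO aliquot, and candle next morning. Deaths should cluster in the group that waited.

If both groups suffer, compare her usual syringe and DMSO with yours, then try 5 to 10 µl.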